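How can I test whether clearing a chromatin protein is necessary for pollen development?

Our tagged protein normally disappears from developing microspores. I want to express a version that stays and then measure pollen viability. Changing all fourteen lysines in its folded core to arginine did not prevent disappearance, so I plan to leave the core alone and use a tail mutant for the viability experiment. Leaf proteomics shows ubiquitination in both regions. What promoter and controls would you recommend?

Best answer: Use an inducible promoter active at that stage, since a stabilized variant can abort gametophytes and prevent you from recovering useful lines. First, though, you need a variant that really persists. Otherwise, healthy pollen would tell you nothing about whether clearance matters.

Leaving the core alone could cost you that variant. One of those fourteen substitutions might stabilize the protein by itself, with the others canceling its effect. Structural disruption is a possible but unproven explanation. Evidence for such masking is narrow, so treat the core as unresolved and test it as follows.

1. Rank lysines using the leaf data, including those in the core. Conservation and surface exposure are weaker substitutes where coverage is missing.
2. Change the best candidates to arginine singly and in one small set, which can span core and tail. Keeping core substitutions few is the most important choice here. An all-lysine mutant, or add-backs made from it, could hide the effect again.
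3. Compare abundance with the wild-type fusion before clearance and in cells that normally keep the protein. Disappearance of a dim variant is especially hard to interpret, but normal brightness does not exclude masking.
4. Score the fraction of stage-matched microspores retaining signal in each independent line. Distrust persistence restricted to a few lines.
5. Divide a positive set into the suspected site alone and all the other sites together. If only the first persists, you have localized the effect. If no single works, test small combinations for redundancy.
6. Check localization and photobleaching recovery, because tighter chromatin binding could explain retention. Claiming a ubiquitin acceptor would additionally require direct biochemical evidence in these cells.

Then measure pollen viability using the least altered variant that reliably persists. Include uninduced plants, inducer-treated plants without the transgene, and an induced wild-type fusion with similar starting abundance.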